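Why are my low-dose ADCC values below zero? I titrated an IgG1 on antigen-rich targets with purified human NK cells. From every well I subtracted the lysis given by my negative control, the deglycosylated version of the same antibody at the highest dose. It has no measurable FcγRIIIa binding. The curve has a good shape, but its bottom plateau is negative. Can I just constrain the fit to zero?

No, because you have probably subtracted real killing. Primary NK cells can respond to deglycosylated antibody that appears dead in binding and NK92 assays. Its curve may lie roughly 200-fold to the right and reach about 40% of the parent's lysis by 1 µg/ml, although evidence across antibodies is thin.

Recalculate using effectors and targets without antibody as your baseline. Then run both antibodies at matching concentrations within each donor to see where the control leaves that baseline. Before calling any of its killing Fc-independent, test F(ab')2 fragments or block CD16.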